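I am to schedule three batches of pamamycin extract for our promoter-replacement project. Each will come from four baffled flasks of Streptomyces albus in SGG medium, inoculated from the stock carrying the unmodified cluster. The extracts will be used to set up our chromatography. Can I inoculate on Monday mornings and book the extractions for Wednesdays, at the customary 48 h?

I would be inheriting a setting and applying it to everything. When candidates differ in what suits them, that quietly rewards whichever is best served. In grid-cell research, keeping only the most active moments makes recordings look better than simple simulations, while random sampling reverses the order.

For a harvest time to do that, I would need strains on different schedules. The project may well make some: swapping native promoters for nominally constitutive ermEp1 derivatives can move onset from about 12 h to 24 h and extend production by days. Those strains could be underrated at 48 h, and will need promoter timing, strength and balance measured separately.

My flasks, however, all hold the unmodified cluster, in the host and medium where its own promoters give a maximum at 36–48 h. I will inoculate on Mondays and extract on Wednesdays.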